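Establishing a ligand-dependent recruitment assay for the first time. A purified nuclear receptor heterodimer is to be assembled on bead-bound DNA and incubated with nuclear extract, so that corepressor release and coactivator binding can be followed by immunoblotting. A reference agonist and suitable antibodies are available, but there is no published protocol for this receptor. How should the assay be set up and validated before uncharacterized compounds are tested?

Build the assay in stages, establishing specific DNA binding first, then the reference agonist response, and finally reproducibility. Conditions used for RAR/RXR or TR/RXR are a sensible starting point.

For each reaction, couple 5 pmol of biotinylated response element DNA to 20 µL of magnetic streptavidin beads and start with 5 to 10 pmol of heterodimer. Use 20 mM HEPES pH 7.9, 100 mM KCl, 1 mM MgCl2, 10% glycerol, 1 mM DTT and 0.05% NP-40. Confirm that both subunits are retained and that mutating the element reduces binding.

Preincubate with vehicle or saturating agonist for 30 minutes, then add 200 µg of clarified nuclear extract, protease inhibitors and 2 to 5 µg of poly(dI-dC). Rotate for one to two hours at 4 °C, wash three times, and elute in SDS buffer. Keep ligand in the extract and washes, since dissociation can reverse the exchange, and hold DMSO constant at 0.5% or less.

Blot for NCoR or SMRT, a coactivator such as SRC-1 or MED1, and the receptor for normalization. Include 5% input, DNA without receptor, and the mutant element. The corepressors are about 270 kDa, so use a low-percentage gel and extended wet transfer. Agonist should reduce corepressor and increase coactivator without changing receptor retention.

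Next, titrate the heterodimer through the complete assay in twofold steps, from about 0.6 to 20 pmol, with and without agonist. With some receptors, coactivator recovery peaks and then falls as input rises, even below the DNA's capacity and with unbound receptor removed. Choose the lowest input giving near-maximal coactivator recovery with agonist, and check that corepressor is still detectable with vehicle.

High background calls for more competitor or 150 mM salt, while weak recruitment at every receptor input calls for more extract. Some receptors bind corepressors poorly without an antagonist or inverse agonist, so release may not be measurable. If neither cofactor responds, test a purified coactivator fragment to distinguish inactive receptor from poor extract.

Before testing unknowns, require a reproducible agonist dose response in three experiments across two extract batches, with signals in the linear range. An inactive ligand and an AF-2 mutant are good specificity controls. Then run compounds alone and against a submaximal agonist dose to reveal antagonists, with vehicle and reference on every blot. For more than a few dozen compounds, screen by TR-FRET first.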